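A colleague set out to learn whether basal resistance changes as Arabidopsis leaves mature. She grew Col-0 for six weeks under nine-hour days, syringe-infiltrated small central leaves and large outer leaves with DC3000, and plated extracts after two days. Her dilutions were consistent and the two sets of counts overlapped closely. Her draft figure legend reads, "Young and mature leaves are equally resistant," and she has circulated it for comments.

The counts justify only the statement that wild-type DC3000 grew equally. This strain produces coronatine, which activates jasmonate signaling and weakens salicylic acid (SA) defenses. Bypassing the stomata with a syringe leaves that activity intact. It probably explains why wild-type populations can be indistinguishable between ages when a coronatine-deficient (cor−) mutant reaches higher numbers in young leaves.

The essential revision is to obtain an established cor− strain, run it next to its parent, and rest the conclusion chiefly on the mutant. Not every laboratory sees the same pattern, so she needs to check it in her own plants.

Her short-day conditions are suitable, with plants five to seven weeks old. She should choose both ages from the same rosettes, using adult leaves beyond leaf ten. Small size alone is insufficient: a young leaf should still be dividing across more than half its blade, which a cyclin B1 reporter can show. Leaves that are simply expanding are intermediate, and mature ones should have reached full size without senescing.

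She should infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂ and confirm equal delivery on day zero. After 48 hours, she should harvest eight samples for every age and strain, pooling four discs from different leaves in each. Three independent experiments are needed, with replication adjusted to a pilot estimate of the effect.

For each strain, she should calculate D, the young-leaf mean log₁₀ CFU/cm² minus the mature-leaf mean, with its confidence interval, and then test the age × strain interaction. If D is positive for cor− and close to zero for the parent, mature leaves possess additional resistance that the parent overcomes.

For corroboration, she should spray water or 50 µM benzothiadiazole, an SA analogue, and assay PR1 expression at 24 hours, expecting a larger response in mature leaves. Even then, she should avoid crediting NPR1-dependent signaling alone, because the age difference can persist without NPR1.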